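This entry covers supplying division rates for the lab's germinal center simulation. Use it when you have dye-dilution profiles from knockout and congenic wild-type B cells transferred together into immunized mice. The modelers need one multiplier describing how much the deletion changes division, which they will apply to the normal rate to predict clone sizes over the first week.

1. Run parallel knockout:reference and wild-type littermate:reference transfers, matching reference cells, allotypes, ratio, dose and immunization. Knockouts can slow their neighbors by taking limited help, inflating within-mouse multipliers even after control correction.
2. Divide the knockout rate by the littermate rate. Submit this multiplier, because its denominator comes from mice without knockout competitors.
3. Compare reference rates between groups and submit any shift separately. Evidence for such shifts is narrow, so measure yours.
4. Attach confidence intervals across mice and label the estimates as competitive, because unmixed cells may behave differently.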